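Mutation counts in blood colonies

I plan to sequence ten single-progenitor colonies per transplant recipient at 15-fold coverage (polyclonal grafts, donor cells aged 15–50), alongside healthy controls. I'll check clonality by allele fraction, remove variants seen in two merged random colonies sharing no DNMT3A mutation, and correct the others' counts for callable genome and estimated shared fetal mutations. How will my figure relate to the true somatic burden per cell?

If my counts turned out wrong despite clean allele fractions near 0.5, I would look first at the germline filter, because the clonality check cannot see what it removes. Any colony related to either reference colony loses the somatic mutations on their shared branch. The absence of a shared DNMT3A mutation doesn't exclude that, since clones can expand with other drivers or none that I would recognise.

How much could I lose? Blood progenitors carry roughly 50 substitutions at birth and gain roughly 15 to 20 a year, so I expect around 300 to 1,000 per cell. A serious undercount requires a common ancestor well after birth. With polyclonal grafts and cells aged 15 to 50, I am probably drawing ten colonies from thousands of engrafted lineages, and large expansions are uncommon. Nearly all pairs should have separated during development, sharing a few to a few tens of mutations, which is what my fetal correction restores. Even an error of 20 mutations would be only about 2 to 7 percent. An occasional close relative of a reference should stand out with an unusually low count.

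I also wonder about 15-fold coverage. A heterozygous mutation gets seven or eight supporting reads on average, so I should detect most of them in callable regions, with a small loss where depth is low. Mutations arising in culture mostly sit at fractions of 0.25 or below, and the few that pass my filters should add little. The merged reference, at about 30-fold, should miss very few inherited variants.

I therefore expect my corrected figure to approximate the true somatic substitution burden of the founding progenitors, perhaps slightly low from missed calls, by roughly ten percent or less. The eight non-reference colonies should give a sound estimate for each recipient and a fair comparison with identically processed controls of the same cell age.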